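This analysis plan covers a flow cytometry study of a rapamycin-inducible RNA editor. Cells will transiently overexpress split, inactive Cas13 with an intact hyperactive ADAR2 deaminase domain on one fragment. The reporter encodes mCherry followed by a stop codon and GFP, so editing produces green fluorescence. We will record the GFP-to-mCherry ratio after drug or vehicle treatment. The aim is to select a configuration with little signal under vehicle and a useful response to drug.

Vehicle signal can arise without any guide, because rapamycin controls recruitment while the overexpressed deaminase is always active. Guide changes alone may therefore achieve little. We will measure reporter alone (R), reporter plus the deaminase fragment without guide at matched expression (A), and the complete system with vehicle (D). If (A−R)/(D−R) is large, we will compare wild-type and hyperactive deaminases before altering spacers, choosing the highest drug-to-vehicle ratio with sufficient editing. E488Q/T490A is expected to raise both signals. Because supporting evidence is limited, these controls will decide the priority.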